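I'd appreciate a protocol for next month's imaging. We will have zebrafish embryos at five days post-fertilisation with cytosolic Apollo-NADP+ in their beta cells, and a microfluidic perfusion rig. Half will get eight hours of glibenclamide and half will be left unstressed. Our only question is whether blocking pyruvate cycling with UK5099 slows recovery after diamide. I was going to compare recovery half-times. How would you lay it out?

Half-time is the right readout for you. It falls short when the question concerns folate cycling, because final-hour methotrexate in embryos stressed for eight hours lowers the recovery plateau without detectably changing half-time. You are asking only whether a pyruvate-cycling block slows recovery, and UK5099 lengthens half-time in both stressed and unstressed embryos.

1. Set up four groups of 10 to 15 embryos: unstressed with vehicle, unstressed with UK5099, stressed with vehicle and stressed with UK5099. Stress itself slows recovery, so each inhibitor group needs its own control.
2. Give the stressed groups 20 µM glibenclamide for eight hours, and the others matching solvent.
3. Add 200 µM UK5099 or vehicle for the last hour. Stagger the start times so that both intervals are correct when each fish reaches the microscope.
4. Include embryos carrying an unresponsive sensor variant. Their traces should remain flat through the solution changes.
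5. Record anisotropy for five minutes of baseline, five minutes in 10 mM diamide and ten minutes of washout. It will fall as NADP+ rises and climb again during recovery.
6. Fit each phase separately. Leave the recovery endpoint free, because forcing it back to baseline can distort the half-time.
7. For each fish, find the level midway between its anisotropy at the start of washout and its own recovered level. Its half-time is the time from the start of washout to that midpoint.
8. Confirm that the diamide drop is similarly deep and fast in all groups, so that you compare recovery from similar challenges. Look at the absolute baselines for resting differences too.

Expect stress to slow recovery and UK5099 to slow it further. Compare UK5099 with vehicle within each stress condition, and answer your question from the half-times as you planned.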